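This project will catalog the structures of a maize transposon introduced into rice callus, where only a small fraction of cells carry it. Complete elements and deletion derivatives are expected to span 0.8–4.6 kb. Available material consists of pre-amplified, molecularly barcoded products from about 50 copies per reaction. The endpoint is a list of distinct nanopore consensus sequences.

Products will undergo four ten-cycle LongAmp rounds with ten-minute extensions at 65°C. Between rounds, one third of a 30 µl eluate from 1.0× bead purification will enter fresh mix. Sizes will remain pooled, because this schedule is expected to retain complete elements, whereas extrapolating assumed per-cycle gains exaggerates dominance by short derivatives.

Support comes from human DNA, so a rice pilot will check gel patterns and compare deduplicated lengths with limiting-dilution products. Only an observed loss of long elements will trigger fractionation. Read counts will not be interpreted as abundance.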